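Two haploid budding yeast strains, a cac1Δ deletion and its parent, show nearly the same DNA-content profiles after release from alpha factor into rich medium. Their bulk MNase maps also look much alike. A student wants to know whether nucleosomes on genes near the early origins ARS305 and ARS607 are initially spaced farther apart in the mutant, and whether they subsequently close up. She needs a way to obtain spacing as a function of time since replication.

A nascent nucleosome map arises when copied DNA acquires a mark, MNase removes linkers, and marked fragments are recovered. It represents normal maturation only if marking leaves replication undisturbed. Release into 50 μM EdU meets that condition in the parent, but can cause checkpoint activation and a severely impaired S phase in cac1Δ. Waiting longer merely samples stressed cells later. Both strains therefore need a chemically neutral mark, and mass provides one.

Start with two heavy strands by growing cells at 30°C on ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate until fully labelled. Carbon and nitrogen add about 13 Da per base, and deuterium brings this to 18.

New strands must be light. After 90 minutes of alpha-factor arrest in heavy medium, filter, wash and continue the arrest for 60 minutes in light rich medium. Wash and release into light medium at 23°C. Fix at roughly five-minute intervals from 33 to 60 minutes and at 80, adapting to replication timing.

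Copied DNA is now heavy-light and less dense than uncopied heavy-heavy DNA. Purified MNase fragments consequently separate in CsCl at 1.4 g per gram of Tris-EDTA. Run a vertical rotor for 50 hours at 65,000 rpm, 18 at 50,000 and 3.5 at 28,000. Take about 20 fractions, then dialyse and sequence both species.

Early heavy-light reads should centre on origins and broaden similarly in both strains. Random firing makes time since release a poor measure of age, so use age = d/v. Here d is the one-sided distance from isolated origins enclosing half the reads, and v is about 1.6 kb/min.

At each age, subtract heavy-heavy from heavy-light spacing in promoter-aligned profiles, and confirm with dinucleosome lengths. Expect a mutant excess of around 5 bp that largely fades.

Enrichment is only about sixfold, and ages below five minutes, when most wild-type recovery happens, are inaccessible. The premise about EdU rests on qualitative evidence in one mutant. Test it by monitoring replication and checkpoint activation with and without label.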